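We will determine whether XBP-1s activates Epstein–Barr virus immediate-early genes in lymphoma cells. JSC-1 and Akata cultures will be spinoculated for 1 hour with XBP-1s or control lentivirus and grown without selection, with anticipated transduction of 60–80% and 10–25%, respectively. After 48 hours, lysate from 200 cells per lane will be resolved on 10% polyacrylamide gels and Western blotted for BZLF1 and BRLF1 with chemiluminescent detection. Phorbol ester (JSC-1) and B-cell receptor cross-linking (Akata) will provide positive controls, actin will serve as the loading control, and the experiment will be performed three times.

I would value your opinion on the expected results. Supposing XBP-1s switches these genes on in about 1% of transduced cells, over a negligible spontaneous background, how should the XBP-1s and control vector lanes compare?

The comparison depends on how many responding cells reach each lane. For JSC-1, 200 cells at 60–80% transduction and 1% activation gives 1.2–1.6 cells. For Akata it gives 0.2–0.5, so most lanes would contain about one cell's worth of viral protein or less.

Lytic cells make plenty of BZLF1 and BRLF1, but even a million copies amounts to only roughly 0.05–0.1 pg, below the picogram or more that routine chemiluminescent blots usually need. Your controls could give false reassurance, because actin comes from every cell and the inducers may activate tens of cells per lane. With only roughly 20–40 ng of total protein, even those bands may be faint or absent.

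I would expect the XBP-1s and vector lanes to look the same, with no detectable BZLF1 or BRLF1 in either line, despite real activation. Check whether 200 was meant to be 200,000 cells, which would supply about 1,200–1,600 responders for JSC-1 and 200–500 for Akata and could give visible bands. Better still, stain for BZLF1 and count tens of thousands of transduced cells by flow cytometry, where 1% over a negligible background should be clear.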